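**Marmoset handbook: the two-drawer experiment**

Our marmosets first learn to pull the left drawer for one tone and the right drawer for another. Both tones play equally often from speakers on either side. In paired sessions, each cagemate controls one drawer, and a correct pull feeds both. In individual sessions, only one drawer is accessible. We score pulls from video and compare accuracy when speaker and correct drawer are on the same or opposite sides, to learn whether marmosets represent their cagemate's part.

1. **Count pulls to each tone first, for every animal and condition.** Everything else depends on this. A marmoset that always pulls scores 50% on both same-side and opposite-side trials. Simply comparing differences would mistake that forced solo zero for evidence of a social effect.
2. **If it pulls indiscriminately, teach withholding.** Choice training never required this. Use a central speaker, begin with forced-correct trials, then permit errors, rewarding correct pulls and waits.
3. **Build from one second to the full window.** Advance after two consecutive 40-trial blocks at 80% correct, so that waiting is dependable.
4. **Guard against relapse.** Require eight of ten correct before sessions, and confirm selective pulling during them.
5. **Counterbalance solo sessions with and without rewards for waiting.** Rewarded waiting matches the paired payoff.
6. **Rerun all conditions and fit a binomial mixed model.** An effect alone shows that no cagemate is required, while one confined to pairs still needs a matched nonsocial control. Without a working solo control, co-representation remains undecided.
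7. **Compare solo effects before and after training.** Evidence is sparse and other groups' outcomes vary, so verify the change in this colony.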